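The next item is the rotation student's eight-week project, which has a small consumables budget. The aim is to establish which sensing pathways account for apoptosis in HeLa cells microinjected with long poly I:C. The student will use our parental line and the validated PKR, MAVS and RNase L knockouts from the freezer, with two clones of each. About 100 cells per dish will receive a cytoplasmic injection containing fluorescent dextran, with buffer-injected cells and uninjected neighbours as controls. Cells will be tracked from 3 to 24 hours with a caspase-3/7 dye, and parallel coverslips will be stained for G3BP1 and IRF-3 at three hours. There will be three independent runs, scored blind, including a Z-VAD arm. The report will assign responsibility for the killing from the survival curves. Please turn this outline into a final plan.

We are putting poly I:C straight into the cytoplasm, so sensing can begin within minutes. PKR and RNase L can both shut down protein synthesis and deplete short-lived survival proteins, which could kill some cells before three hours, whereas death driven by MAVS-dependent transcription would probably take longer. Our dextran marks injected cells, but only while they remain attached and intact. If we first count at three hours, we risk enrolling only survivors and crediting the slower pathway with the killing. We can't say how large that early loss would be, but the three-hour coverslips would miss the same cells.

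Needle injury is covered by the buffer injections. Could a sensor outside our panel contribute without any control showing it? All three knockouts affect cytosolic pathways, yet long poly I:C also activates endosomal TLR3, and we can't be sure the RNA stays where we put it. TLR3 can engage caspase-8 through TRIF, and short-lived cFLIP restrains that route. A signal harmless to neighbours could therefore kill an injected cell whose translation has stopped. We would then see rescue in the PKR knockouts and credit one pathway for the work of two. This is only a possibility, but it is cheap to test.

We'll keep the three blinded runs, image from the moment of injection, and add TRIF siRNA versus non-targeting siRNA in parental and PKR-knockout cells. Each gets matching buffer injections, and we'll confirm knockdown by qPCR. If TRIF depletion and PKR loss each reduce or delay death, the report will credit both, with their combination showing whether any killing remains unexplained. TLR3 itself will be described as inferred from TRIF.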